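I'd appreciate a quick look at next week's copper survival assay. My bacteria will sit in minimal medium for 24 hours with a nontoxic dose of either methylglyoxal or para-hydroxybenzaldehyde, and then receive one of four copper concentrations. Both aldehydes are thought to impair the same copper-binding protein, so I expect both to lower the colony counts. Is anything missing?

Add an arm in which each aldehyde goes in with the copper. Sharing a target does not mean sharing a schedule. With *Mycobacterium tuberculosis*, expect methylglyoxal pretreatment to raise survival and simultaneous dosing to lower it. Para-hydroxybenzaldehyde sensitizes with your 24-hour lead and apparently protects without it.

Give both arms their own time-matched controls, then calculate log10(combination / aldehyde only) − log10(copper only / untreated) at each copper concentration. A result below zero indicates sensitization. Evidence for the protection is slim, so check that each sign repeats in your strain.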